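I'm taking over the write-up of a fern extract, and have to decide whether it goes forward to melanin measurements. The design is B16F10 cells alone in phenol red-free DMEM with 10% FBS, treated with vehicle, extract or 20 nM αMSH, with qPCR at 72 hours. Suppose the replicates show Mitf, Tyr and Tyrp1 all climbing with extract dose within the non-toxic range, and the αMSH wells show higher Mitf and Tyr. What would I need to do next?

First I should ask whether this culture format could be misleading me. The trouble I know of concerns flat results: a melanogenic extract can leave these transcripts unchanged in B16F10 monoculture and raise them only with low αMSH or keratinocytes present. That would call for a retest before I wrote off an extract.

Here, though, the fern extract raises all three by itself. There is no missing response to uncover, so I have no use for priming wells or co-culture. The positive control is fine too, since Mitf and Tyr are the genes to judge it by.

I'll calculate 2^(−ΔΔCt) against β-actin, with vehicle as the comparator, and report that the extract raises the three transcripts in monoculture.

Then I'll measure melanin at 3–5 days under the same conditions. I'll read the medium at 405 nm and subtract extract blanks. The pellets get two hours at 80°C in 1 N NaOH with 10% DMSO, followed by the same reading and normalization to protein. The extract goes forward as planned.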